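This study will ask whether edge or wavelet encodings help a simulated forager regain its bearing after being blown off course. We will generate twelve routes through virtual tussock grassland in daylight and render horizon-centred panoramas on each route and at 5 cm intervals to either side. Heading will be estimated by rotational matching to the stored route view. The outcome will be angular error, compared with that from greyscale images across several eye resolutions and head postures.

**Baselines.** Greyscale will enter twice, once as rendered and once with sky pixels set to zero in route and displaced views alike. The rendered version alone sets too low a bar. It is about the weakest encoding in level, unobstructed tussock simulations, whereas zeroing the sky is enough to equal Canny edges and surpass wavelets at 1°/px.

**Endpoint.** Each encoding's range will be the lateral distance at which heading error exceeds 22.5° at 10% of locations.

**Conditions.** We will calculate ranges at 0.5, 1, 2 and 4°/px for level views, for pitch and roll of 5° and 10°, and for an obstructed view. These will be analysed separately because the best encoding changes among them. Wavelets will include first-level vertical Haar detail magnitudes at 0.5°/px and horizontal details at coarse resolutions.

**Decision rule.** Every figure will display both greyscale ranges. We will conclude that an encoding helps the forager only for those combinations of resolution and condition in which its range exceeds the longer of the two.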